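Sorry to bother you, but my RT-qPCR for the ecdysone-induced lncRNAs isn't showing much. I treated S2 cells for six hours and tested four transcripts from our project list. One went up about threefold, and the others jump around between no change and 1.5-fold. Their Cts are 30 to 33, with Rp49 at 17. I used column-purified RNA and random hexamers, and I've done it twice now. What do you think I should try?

My best bet is that those three are too scarce to measure reliably as you're running them. At Cts of 30 to 33, sampling noise and traces of genomic DNA can easily obscure a 1.5-fold change. The threefold responder suggests the hormone is working.

First, run one plate from your existing samples with no-RT and water controls, plus E74A or E75 as a positive control. If the no-RT signal is within about five cycles of your samples, treat with DNase, since columns alone leave DNA behind. Multiple melt peaks or product in the water wells point to primer problems or contamination.

If those are clean, reverse transcribe 1 to 2 µg of RNA and use more cDNA, up to a tenth of the qPCR volume, in triplicate. Keep the hexamers, as the targets may lack poly(A) tails. Gene-specific RT primers are a good fallback.

If the positive control is weak, make fresh 20-hydroxyecdysone and use 1 µM. If it's strong, six hours may be the wrong time, so try 1, 3, 6, 24 and 48 hours with matched vehicle controls and three biological replicates. Also check where the project list came from, because lncRNAs induced in tissues or other cell lines may simply not respond in S2 cells.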